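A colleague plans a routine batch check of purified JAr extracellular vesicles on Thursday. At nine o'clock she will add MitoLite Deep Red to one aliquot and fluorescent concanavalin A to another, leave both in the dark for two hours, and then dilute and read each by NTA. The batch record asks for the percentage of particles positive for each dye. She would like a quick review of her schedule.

The schedule is sound. These dyes cause trouble when they are added together to the same vesicles, which leaves hardly any MitoLite signal in NTA. A double stain therefore needs MitoLite first and concanavalin A later. Here each dye has its own aliquot, and the record asks for no double-positive count, so staggering would gain nothing. She should start both tubes at nine as planned and report each tube's fluorescent concentration as a percentage of its scatter concentration.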